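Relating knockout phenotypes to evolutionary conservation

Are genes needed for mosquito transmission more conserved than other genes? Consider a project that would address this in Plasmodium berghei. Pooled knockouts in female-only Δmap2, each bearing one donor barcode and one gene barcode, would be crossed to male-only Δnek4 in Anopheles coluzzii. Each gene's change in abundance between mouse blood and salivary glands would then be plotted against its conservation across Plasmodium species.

The comparison requires dependable transmission scores. In this cross, the Δmap2 barcode is stable in blood but falls under its expected 50% of reads and fluctuates widely in oocysts and sporozoites. Blood therefore cannot validate the donor.

Use Δhap2, which yields a working screen. Treat unchanged genes as unresolved, because the male's intact copy can mask a defect. In a replicated pilot, count oocysts and divide donor reads by total barcode reads in blood, midguts and glands. Collect the full dataset once oocysts are plentiful and that fraction stays near half.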